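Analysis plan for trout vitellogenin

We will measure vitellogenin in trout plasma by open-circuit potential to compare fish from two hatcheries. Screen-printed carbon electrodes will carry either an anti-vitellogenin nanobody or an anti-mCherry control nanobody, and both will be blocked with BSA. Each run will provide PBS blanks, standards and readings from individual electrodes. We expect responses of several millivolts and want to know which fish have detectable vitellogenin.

Electrode preparation will be settled before any fish is scored. On some nanobody-coated gold, nontarget proteins raise the control potential despite BSA and rinsing, and subtraction can convert that rise into apparent binding. PBS blanks cannot show whether our carbon electrodes do likewise.

We will therefore divide one batch of controls into three groups. One will be used fresh, one kept overnight in PBS, and one kept overnight at 4 °C in 10 nM lysozyme in 1× PBS. Lysozyme is the first remedy to try, although its value on carbon is unknown. Each group will be read after repeated blanks, and again after vitellogenin-free plasma and rinsing.

If fresh controls remain within blank variation, we will omit conditioning. If both soaks remove a shift, we will use PBS, and if only lysozyme does, we will use lysozyme. If neither works or blanks drift, we will examine layer stability and screen other blockers.

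Sensing electrodes will receive the chosen treatment and be tested with standards and target-free plasma. We will inspect both channels before subtraction and score responses more than three standard deviations beyond the control mean as positive.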